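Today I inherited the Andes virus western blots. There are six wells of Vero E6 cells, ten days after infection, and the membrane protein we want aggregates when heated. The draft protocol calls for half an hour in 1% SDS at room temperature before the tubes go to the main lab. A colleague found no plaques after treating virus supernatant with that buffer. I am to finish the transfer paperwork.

Signing now could label infectious lysate as safe. Unheated SDS can knock down free hantavirus yet leave infected cells infectious, however harsh it seems. I will try 0.5% NP-40 for 30 minutes, although its record is thin. Using our densest infected wells and least buffer, I will treat, remove the detergent, culture on fresh cells for at least 7–9 days, and run immunostained plaque assays on the supernatants. Saline-treated infected cells and spiked, processed uninfected lysate must both yield virus. I will request approval only if every treated replicate is negative.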